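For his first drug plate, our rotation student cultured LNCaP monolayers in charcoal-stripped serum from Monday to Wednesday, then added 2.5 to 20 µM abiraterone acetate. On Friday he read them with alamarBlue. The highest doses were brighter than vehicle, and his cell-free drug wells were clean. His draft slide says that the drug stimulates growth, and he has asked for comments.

Cells generate this signal by reducing dye, so brightness reflects both their number and their individual activity. In androgen-deprived monolayers, abiraterone acetate can increase fluorescence while DNA and ATP remain flat or dip. Cell-free wells cannot detect that.

He should measure DNA in matched wells at every dose, subtract blanks, and express both readouts relative to stripped-serum vehicle. If R = relative fluorescence / relative DNA repeatedly exceeds one, the slide should report increased reducing activity per unit DNA. He can claim growth only if DNA or counts rise.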